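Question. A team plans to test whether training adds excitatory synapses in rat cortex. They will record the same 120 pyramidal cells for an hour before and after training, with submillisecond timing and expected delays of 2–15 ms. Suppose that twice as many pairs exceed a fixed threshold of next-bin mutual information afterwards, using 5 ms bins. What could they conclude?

Model answer. Two conditions are being compared on an index with more than one source. If an unrelated source is stronger in one condition, that condition appears to have more of the property claimed. Thus healthy green monkeys can seem leaky-gutted beside macaques when judged by bacterial material in the colon wall, perhaps because they retain more locally.

Mutual information grows with anticorrelation as well as with excitation. Training might make more cells fire at separate times, doubling the count without adding a synapse. In simulations, many high-scoring excitatory pairs can be anticorrelated, and most of those are unconnected. The result alone would therefore show only that more pairs score as statistically dependent.

The team should split each session's tail by correlation sign and compare positive pairs only. Since real synapses can appear negative at an unsuitable lag, they should first scan lags in approximately 1 ms bins and sign each pair at its cross-correlation peak, validating this untested combination in simulations. Extra negative pairs would not establish inhibition, and extra positive pairs should be reported as candidate excitatory connections.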